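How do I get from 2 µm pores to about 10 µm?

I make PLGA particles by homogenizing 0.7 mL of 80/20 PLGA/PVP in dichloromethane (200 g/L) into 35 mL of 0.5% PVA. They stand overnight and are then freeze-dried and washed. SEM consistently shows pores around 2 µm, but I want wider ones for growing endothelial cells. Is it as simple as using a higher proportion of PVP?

Yes, raise the PVP fraction while keeping both liquid volumes and the total polymer concentration as they are. Try PLGA/PVP at 70/30, 50/50 and 40/60. Your 0.7 mL holds 140 mg of polymer, so the last blend needs 56 mg PLGA and 84 mg PVP. Expect several microns at 70/30 and around ten or more at 40/60, though exact sizes may depend on your polymer grades.

The oil-to-water ratio would need attention first if it were near 1%, below solvent saturation, or at 3% and above. Either can keep an 80/20 blend from forming micron-scale pores. Yours is 0.7/35, or 2%, already within the favorable 2–2.5% range, and your images agree. You have no reason to screen oil volumes.

Process the new blends as usual, size the pores on several particles from each, and use FTIR to make sure the extra PVP washes out. If the openings remain slightly tight, etch for 0.5–3 minutes in 0.25 M sodium hydroxide and ethanol (30/70 v/v), then dilute fiftyfold with water. Watch the clock, because five minutes can destroy the cores.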